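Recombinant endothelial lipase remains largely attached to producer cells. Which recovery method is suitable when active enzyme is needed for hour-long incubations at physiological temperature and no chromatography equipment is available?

Use low-dose heparin to displace the enzyme from cell surface heparan sulfate. Soluble enzyme can lose most of its activity within an hour at 37°C, and 1 U/ml heparin can hasten this.

About 24 to 48 hours after transfection, rinse the cells and collect overnight in minimal serum-free medium with 0.1 U/ml heparin. Clarify by centrifugation and freeze single-use aliquots at -80°C. Prepare mock medium identically as the blank.

If yield is low, concentrate with a 30 kDa centrifugal filter, which will not reliably remove heparin. Dilute to a matched carryover below about 0.01 U/ml. Release with 10 U/ml for 30 minutes at 37°C is an option if you can dilute that far.

Keep the enzyme cold until use, include time-matched controls, and check stability against a heparin-free harvest, since the effect of traces is uncertain. If product formation slows, dilute the enzyme to rule out substrate depletion, and include about 1% fatty acid-free albumin to bind inhibitory products. If slowing persists, shorten the incubation.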